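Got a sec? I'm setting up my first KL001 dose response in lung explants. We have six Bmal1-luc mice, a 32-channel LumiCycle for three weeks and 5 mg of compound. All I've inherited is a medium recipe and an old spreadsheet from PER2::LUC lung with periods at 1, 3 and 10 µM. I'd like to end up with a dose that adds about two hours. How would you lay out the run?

I'd do two runs of three mice, one to find the range and one to refine it. Use the spreadsheet only as a rough guide, because PER2::LUC mice carry a modified clock protein and their dose response may not transfer to Bmal1-luc.

1. Dissolve the 5 mg in about 630 µL DMSO for a 20 mM stock, which is ample for both runs. Freeze single-use aliquots and keep DMSO at 0.1% in every dish.

2. Start with vehicle, 0.3, 1, 3 and 10 µM, with two explants per mouse per condition. That fills 30 channels and leaves two for extra vehicles. The 0.3 µM dose covers you if this line is more sensitive.

3. Cut 1 to 2 mm pieces from the same lobe in cold HBSS. Place each on a membrane insert in a 35 mm dish with 1.2 mL medium containing 0.1 mM luciferin and drug. Check that your recipe is HEPES buffered for use without CO2.

4. Seal with vacuum grease and a coverslip, randomize positions and record for seven days at 36 to 37 °C. Avoid medium changes, which reset the clock.

5. Drop the first 24 hours, subtract the baseline and fit a damped sine over at least four cycles. Subtract each mouse's vehicle period and plot the difference against log dose, counting mice as your replicates.

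6. In week two, run vehicle and 0.5, 1, 1.5 and 2 times your estimated two-hour dose on the remaining mice. Choose the lowest dose that gets there with a clean rhythm, since KL001 also reduces amplitude.

Keep week three for repeats. If 0.3 µM already overshoots, shift the second run down to 0.03 to 0.3 µM. If 10 µM falls short, try 15 and 20 µM, watching for precipitate. Give any flat explants drug-free medium before discarding them, as a returning rhythm distinguishes clock suppression from dead tissue.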